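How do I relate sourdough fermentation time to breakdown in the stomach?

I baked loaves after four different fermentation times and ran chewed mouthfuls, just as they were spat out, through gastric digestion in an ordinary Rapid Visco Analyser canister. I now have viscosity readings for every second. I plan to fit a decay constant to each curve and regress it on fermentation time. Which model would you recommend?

Fix the mixing before fitting anything. In a smooth canister, chewed bread can rotate with the paddle as one mass, so your constant may reflect how long it was carried around. No model reliably corrects that.

Rerun with the normal paddle and three plastic strips, 1 × 1 × 50 mm each, stuck vertically inside the wall 120° apart. These baffles leave about 1 mm of clearance and break the lump. Test that they clear the paddle and tolerate warm acid. Validation is limited, so look inside during a pilot to confirm nothing is riding along.

Skip the first three mouthfuls. Use 3.1 g of bolus dry matter, water to 25% solids, and equal parts gastric fluid with pepsin, finishing at pH 3. Do two-hour triplicates in random order at 37 °C and 120 rpm.

Then plot the time when brief spikes cease against fermentation time. Spikes probably mean pieces are still catching, whereas the baseline also reflects hydration and dissolution. Treat the trend as qualitative, and check it by neutralising and wet-sieving that day.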